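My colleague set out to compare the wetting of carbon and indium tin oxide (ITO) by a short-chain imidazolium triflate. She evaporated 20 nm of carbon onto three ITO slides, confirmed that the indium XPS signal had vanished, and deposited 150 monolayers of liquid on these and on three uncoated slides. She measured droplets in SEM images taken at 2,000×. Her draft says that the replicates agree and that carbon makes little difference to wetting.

The draft needs evidence that the carbon was still in place after dosing. Ionic liquids can push aside or lift an evaporated film, and with this kind of triflate, openings should be anticipated by about 100 monolayers. She may have been partly comparing ITO with ITO. That would probably understate how well carbon is wetted, by an unknown amount, and all three replicates would share the error.

She should first return to the spaces between droplets at 20,000–100,000×. ITO grain texture, pulled-back carbon, and tiny droplets among large ones are the warning signs, best judged against undosed pieces of each surface. AFM steps of about 20 nm would support damage. Returning indium peaks would too, although liquid can hide them.

Next she should dose coated and bare slides at 25, 50, 100, and 150 monolayers and compare them at one dose that leaves the carbon whole, staying away from coating edges. If the present slides prove damaged, their values can be reported only as apparent angles on an altered surface.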